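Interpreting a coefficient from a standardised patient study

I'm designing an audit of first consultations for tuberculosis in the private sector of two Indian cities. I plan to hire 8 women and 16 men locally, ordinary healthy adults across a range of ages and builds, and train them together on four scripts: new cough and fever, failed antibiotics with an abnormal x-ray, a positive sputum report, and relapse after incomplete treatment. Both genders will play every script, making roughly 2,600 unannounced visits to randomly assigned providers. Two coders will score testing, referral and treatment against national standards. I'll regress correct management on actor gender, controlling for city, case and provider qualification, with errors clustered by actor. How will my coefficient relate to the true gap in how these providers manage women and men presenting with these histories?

Random assignment should give your women and men comparable providers, and shared scripts give them the same histories. What remains is whether the actors differ in some other way that drives management.

Age, height and weight are the obvious candidates, since you cannot randomise them separately from gender, and a thin patient might prompt more suspicion of tuberculosis. However, ordinary differences in size between women and men are part of what providers normally see, so they belong in the gap you want. Bias would require an unrepresentative imbalance that also strongly affects decisions. As a rough illustration, if looking thin added five percentage points to correct management and was 20 points more common among your men, it would shift the coefficient by one point. With varied, healthy adults presenting strong cues such as a positive sputum report, a much larger effect seems unlikely.

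Individual acting styles could also shift the result by chance, particularly with only eight women. Joint training limits this, and clustering by actor reflects it in the uncertainty, although with 24 clusters I would use a wild cluster bootstrap.

Your coefficient should therefore be an approximately unbiased estimate of the true gap in first-visit management, averaged over these four histories and the sampled providers. I would not expect systematic inflation or shrinkage. In a linear probability model with women coded as one, −0.03 would mean that women are correctly managed three percentage points less often than men presenting with the same history.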